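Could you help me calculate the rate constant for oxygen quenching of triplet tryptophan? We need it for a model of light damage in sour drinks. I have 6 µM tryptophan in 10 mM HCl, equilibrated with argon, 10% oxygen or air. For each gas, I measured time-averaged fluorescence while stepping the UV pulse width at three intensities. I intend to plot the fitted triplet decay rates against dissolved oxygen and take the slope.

Remeasure with 40 mM HEPES before making that plot. In plain HCl, fluorescence climbs between about 0.5 and 10 µs, apparently as illumination slowly changes tryptophan's protonation. This cancels part or all of the triplet signal. Since oxygen changes the triplet's size and timing, the error will differ between gases and can bias your slope.

1. Use 0.953 g HEPES per 100 mL, adjusting to pH 2 with HCl before final dilution. Even this far below its working range, it evidently makes proton exchange too fast to interfere.
2. At maximum intensity, step from zero to 40 mM and verify that the climb disappears and the curves converge.
3. Repeat each gas and intensity. Fit globally, including the radical and a slower dark state.
4. Separate triplet build-up, b, from decay, kt. The observed rate is b + kt and the amplitude is b/(b + kt).
5. Fit kt = k₀ + kq[O₂], where kq is your quenching constant.

Neutral solutions have kt near 0.09 µs⁻¹ after deoxygenation and 0.74 µs⁻¹ in air, but these are not established values for acid.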